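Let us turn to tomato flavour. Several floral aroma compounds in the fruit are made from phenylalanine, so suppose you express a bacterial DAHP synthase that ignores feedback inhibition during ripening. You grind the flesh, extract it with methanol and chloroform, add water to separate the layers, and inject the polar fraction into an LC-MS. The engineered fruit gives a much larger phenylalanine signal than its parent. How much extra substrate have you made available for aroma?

You cannot tell yet. Such fruit may accumulate arogenate, and an unbuffered extraction can convert about half of that into phenylalanine, inflating your answer severalfold. Replace the water with cold 1% 2-amino-2-methyl-1-propanol at pH 10, and redissolve the dried upper layer in 80% methanol with 1 mM NaOH. Arogenate also yields phenylalanine ions inside the spectrometer, so separate the two by zwitterionic HILIC and count only the peak at your phenylalanine standard's retention time. The bias in tomato is uncertain, so run both extractions and look for higher phenylalanine with lower arogenate in the water version.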